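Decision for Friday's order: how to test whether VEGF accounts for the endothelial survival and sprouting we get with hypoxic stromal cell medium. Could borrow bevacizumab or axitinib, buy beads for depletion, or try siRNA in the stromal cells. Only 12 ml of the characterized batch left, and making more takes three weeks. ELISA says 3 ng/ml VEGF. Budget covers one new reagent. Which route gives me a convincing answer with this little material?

Borrow bevacizumab and spend the budget on recombinant VEGF165. Assuming your stromal cells are human, this tests both necessity and sufficiency with little medium. If they are mouse, buy a neutralizing anti-mouse VEGF antibody instead, because bevacizumab binds mouse VEGF poorly.

Preincubate the medium with 10 µg/ml bevacizumab, a large molar excess, for an hour at 37°C. Compare conditioned medium alone, with bevacizumab, and with borrowed human IgG1. Alongside, run matched unconditioned medium alone, with 3 ng/ml VEGF, and with VEGF plus bevacizumab. Pilot those last three first, in low serum without growth supplements, to confirm blockade before touching your batch. Survival and sprouting may need different amounts of VEGF, so check that each returns to near baseline, and raise the antibody if either stays up.

At 100 µl per well in 96-well plates, three conditioned arms in triplicate, across both assays and three independent runs, use 5.4 ml without refeeding. Freeze single-use aliquots and start another batch now.

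If blockade removes the activity and recombinant VEGF reproduces it, VEGF largely accounts for the effect. If blockade works but VEGF alone falls short, it probably needs a partner. Residual activity despite complete blockade of the VEGF control in the same assay points to other factors.

Axitinib at around 10 nM is a useful second check, though less specific. Beads risk nonspecific losses, and siRNA requires new medium, so save that for later confirmation.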